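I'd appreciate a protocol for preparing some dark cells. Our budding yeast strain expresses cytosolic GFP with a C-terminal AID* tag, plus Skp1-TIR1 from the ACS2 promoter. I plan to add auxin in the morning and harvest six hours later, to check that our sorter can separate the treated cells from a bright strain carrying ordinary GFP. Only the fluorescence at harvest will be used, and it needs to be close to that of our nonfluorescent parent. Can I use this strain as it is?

Yes, use the strain you have. Receptor choice matters when an experiment needs rapid removal or an undisturbed level before treatment. With C-terminally tagged GFP, the Skp1 fusion is slower than plain TIR1, while plain TIR1 lowers the untreated level by about 30%. People who depend on early time points or on that baseline should compare the two with receptor-free and untagged controls.

You are using a single harvest at six hours. Cytosolic GFP tagged this way is nearly gone in about three hours with the fusion and about two with plain TIR1, so either would finish well ahead of you. Your bright population comes from a separate strain, which means the starting level of the tagged reporter doesn't enter the result. Rebuilding the strain would gain you nothing.

1. Grow the degron strain, the bright strain and the nonfluorescent parent in the same glucose medium. Start them dilute enough to remain in good condition until the afternoon.

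2. In early log phase, add the auxin NAA to 1 mM. Treat all three cultures alike, so that they reach the sorter with the same history.

3. Continue incubating under your usual conditions for the planned six hours. You don't need intermediate samples.

4. Harvest the cultures together and run them promptly, using the same detector settings and single-cell gate throughout.

5. Run the parent first to locate autofluorescence, then the bright strain, then the treated degron strain. Overlay the treated cells on the parent, as you would for any dark control. Near-complete depletion can leave a little signal, so draw the dark gate from the treated sample itself.

6. Mix the treated and bright cells in a known proportion, sort them, and rerun each collected fraction to measure its purity.

Keep the Skp1-TIR1 strain and book the sorter for six hours after the auxin goes in.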